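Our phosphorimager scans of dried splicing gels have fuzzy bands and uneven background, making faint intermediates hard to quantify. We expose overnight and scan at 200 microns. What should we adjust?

Poor contact between gel and screen is the likeliest cause of the fuzziness, and residual signal or contamination probably explains the background.

1. Dry the gel completely flat, cover it with one unwrinkled layer of thin plastic, and clamp it firmly in the cassette.
2. Erase the screen for 10 to 15 minutes just before exposure. If patches return after an overnight blank exposure, clean the screen and cassette with screen cleaner.
3. Scan at 100 microns to separate close bands, keeping the lights dim while loading.

If another screen still gives fuzzy bands, flush the wells, load less salt and run the gel at about 50°C. For background that follows the lanes, try freshly gel-purified substrate. Then expose faint intermediates for two to three days and subtract local background, checking that strong bands aren't saturated.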